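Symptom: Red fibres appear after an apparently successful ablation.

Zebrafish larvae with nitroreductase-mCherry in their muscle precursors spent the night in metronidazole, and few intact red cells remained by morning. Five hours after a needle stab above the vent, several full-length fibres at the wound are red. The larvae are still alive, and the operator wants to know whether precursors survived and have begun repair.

Likely cause: Injured fibres have probably taken up mCherry released by dying precursors. Their colour demonstrates neither fusion nor survival, although same-day images cannot rule out earlier labelling.

Action: Reimage these fibres daily for three days at unchanged settings, and take pre-wound stacks in future. Exclude and report fibres that were already red, and those that redden early at ablated wounds and then fade. Score only lasting label that appears from about one to two days, matching vehicle timing. Judge survival by counting intact mononucleate precursors before you raise the dose.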